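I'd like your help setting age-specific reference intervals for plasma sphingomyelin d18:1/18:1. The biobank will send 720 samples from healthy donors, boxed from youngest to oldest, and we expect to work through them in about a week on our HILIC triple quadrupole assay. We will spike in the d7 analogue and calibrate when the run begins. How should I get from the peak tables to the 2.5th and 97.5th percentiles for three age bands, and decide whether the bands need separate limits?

Your percentiles depend on a concentration meaning the same thing all week. In long HILIC runs, sphingolipid calibration slopes can drift even against the lipid's own deuterated analogue. Should the slope climb 15%, the last samples would read about 15% high on the opening curve. In box order, that would look like an effect of age. Shuffling alone would turn the error into extra spread and widen your intervals, so the calibration needs changing too.

1. Balance the age bands across plates and randomize injection order within each.
2. Include at least one full curve per 96-well plate, at even intervals among the samples. This is the main addition to your plan.
3. Make one plasma pool and distribute six quality control aliquots through every plate.
4. Chart the slopes and the controls' analyte/d7 ratios in run order.
5. If they move together, calculate each donor's value as (area ratio − intercept)/slope from the curve nearest in the sequence. Merging all the curves would preserve the trend. If both stay within replicate scatter, one curve is sufficient for these plates on this instrument. If slopes move alone, check the calibrators first, because recalibrating may add error.
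6. Compare the controls' coefficient of variation under first-curve and nearest-curve calculation. For this lipid over several days, the approach can cut it by about half. Confirm that the remainder meets your precision requirement, as it contributes to the width of each interval.
7. Sort the accepted concentrations within each band, aiming for at least 120 donors per band. Take the values at ranks 0.025(n + 1) and 0.975(n + 1), interpolating as needed, and bootstrap their 90% confidence intervals.

Publish separate limits where the bands differ by a clinically meaningful amount that exceeds this uncertainty, and otherwise combine them.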